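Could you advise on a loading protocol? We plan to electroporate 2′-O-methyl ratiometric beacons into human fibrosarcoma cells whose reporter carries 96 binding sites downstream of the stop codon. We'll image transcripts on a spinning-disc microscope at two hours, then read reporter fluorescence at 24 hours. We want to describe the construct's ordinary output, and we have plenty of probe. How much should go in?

Most people would worry about destroying or silencing the message, but 2′-O-methyl probes don't recruit RNase H, and your sites lie beyond the stretch that ribosomes translate.

What concerns me is that you will describe ordinary behaviour using only cells that contain a sensor. Sensors take part in the biology they report, and their hosts can look healthy throughout. Neuroscientists meet this with slow calcium indicators: expressed strongly in the mouse dentate gyrus, these make neurons more excitable, possibly by buffering calcium, and can cause seizures that occasional checks miss.

Your sensor is the beacon, and the process exposed to it is reporter expression. In this line the error is known to run upwards. Loading at 1.6-4.8 µM increases both mRNA and protein at 24 hours, probably because the bound transcript lasts longer. You would credit the construct with output that the probe had added.

You don't need that much, because detection is already at its ceiling around 0.4 µM. Run a series from 0.05 to 5 µM, fix at five hours, and score the share of coding-region FISH spots that have a beacon partner. Roughly 70-75% is as good as two-colour FISH achieves. That tests counting only, so also measure mRNA by quantitative RT-PCR and protein by flow cytometry, at two and 24 hours, against cells pulsed without beacon. Use the lowest dose on the plateau that leaves both unchanged, probably 0.4-0.8 µM.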